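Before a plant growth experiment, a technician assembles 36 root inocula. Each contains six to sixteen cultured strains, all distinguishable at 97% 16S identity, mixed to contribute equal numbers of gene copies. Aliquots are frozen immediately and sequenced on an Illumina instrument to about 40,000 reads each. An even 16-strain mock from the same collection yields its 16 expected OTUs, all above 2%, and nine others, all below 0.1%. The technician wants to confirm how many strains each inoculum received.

A member at fraction p, recovered with relative efficiency e, gives about D × p × e reads in a library of depth D. Chimeras, sequencing errors and stray reads add further OTUs, usually at low counts. A within-sample cutoff c therefore retains a real member roughly when p × e > c.

An even mock of K strains tests this inequality only at p = 1/K. Natural communities have many members with p far smaller, so raising c until the mock looks right can delete them unnoticed. Such samples call for mild filtering, with any large mock excess traced to contamination or the pipeline.

Here the inocula were mixed equally and frozen before anything could grow. Hence p is at least 1/16, or 6.25%, for every intended member, and the mock tests the lowest fraction that matters.

Ordinary calibration on the mock follows. Setting c = 0.1% removes its nine extras and corresponds to 40 reads. A true member expects at least 2,500 reads before bias, and about 250 even if recovered tenfold too poorly. Apply that cutoff to each inoculum, count the survivors and match them to its recipe.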